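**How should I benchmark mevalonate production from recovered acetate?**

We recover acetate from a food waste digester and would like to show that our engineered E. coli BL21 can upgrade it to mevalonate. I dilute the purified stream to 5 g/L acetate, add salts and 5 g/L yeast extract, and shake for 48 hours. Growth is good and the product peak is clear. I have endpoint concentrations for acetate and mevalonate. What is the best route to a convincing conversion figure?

Your peak comes from cells eating two feedstocks, and the extract alone could account for most of it. Run parallel flasks lacking acetate, subtract their mevalonate, and divide the difference by acetate used. If almost nothing remains, only different culture conditions will improve it.

I would move now to buffered minerals with trace metals, your acetate and a single 0.88 g/L addition of aspartate, leaving out the extract. Per litre, add 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate. This can get growth started with little competing carbon.

Seed washed cells to OD600 0.5 at 30°C. Vary aspartate from none to double, always with and without acetate, and adopt the least that sustains the difference. Also compare a derivative without ldhA and adhE, as those deletions can help despite aeration.

Treat all this as a starting point. It comes from diol production via pyruvate, whereas mevalonate comes from acetyl-CoA, so both medium and deletions need retesting.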